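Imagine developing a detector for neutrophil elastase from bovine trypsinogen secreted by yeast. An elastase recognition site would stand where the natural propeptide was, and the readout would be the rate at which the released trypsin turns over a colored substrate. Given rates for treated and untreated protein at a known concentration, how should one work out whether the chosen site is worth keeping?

Begin with what produces the signal. After background subtraction, rate per milligram is approximately p × f × c × k. Here p is purity, f is the fraction able to form active enzyme, c is the fraction of that correctly cleaved, and k is active trypsin's specific activity. The site's quality enters through c, which also depends on access. One rate cannot separate these terms.

It follows that the same site needs testing in another scaffold. For a prostate-specific antigen site in trypsin from mammalian HEK293T cells, keeping the acidic propeptide upstream raises activity, though which term changes is unknown. With yeast and elastase, a penalty for deleting it is only a risk, but it suggests the comparison to make.

Build signal peptide, full propeptide, elastase site and mature trypsin, arranged to expose the mature isoleucine, alongside the site-only design. Match their C-terminal tags, blot for secretion, and track cleavage and activity of equal amounts for 24 hours with and without elastase. The longer form remains open to activation by enterokinase.

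If either version works well, keep the site. If both fail, test elastase on the free peptide before choosing another.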